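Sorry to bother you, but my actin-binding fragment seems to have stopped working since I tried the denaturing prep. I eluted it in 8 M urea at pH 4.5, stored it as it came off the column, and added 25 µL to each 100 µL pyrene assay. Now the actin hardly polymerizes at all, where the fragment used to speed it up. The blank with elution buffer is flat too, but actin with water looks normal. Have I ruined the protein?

Probably not. Your flat buffer blank shows that the elution buffer alone is enough to stop polymerization. Adding 25 µL gives 2 M urea in a final 100 µL, or 1.6 M if added on top, and the acidic buffer may also lower the pH.

Dialyze the fragment into something like 10 mM Tris or HEPES at pH 7.5, 50 mM KCl and 1 mM DTT, keeping about a pH unit away from its isoelectric point. Try a small portion first, at 4 °C with three changes of at least 100 volumes. A desalting column is quicker if the fragment is disordered. If it precipitates, dilute it to about 0.1 mg/mL and step down through 4, 2 and 1 M urea, or refold it on the column.

Spin it hard afterward, ideally at 100,000 g for 20 minutes, because aggregates distort pyrene curves, and remeasure the concentration. Then compare actin with water, with the final dialysis buffer, and with a few fragment concentrations, keeping the added volume equal. The buffer blank should now look close to normal.

Keep the remaining stock frozen, since urea slowly forms cyanate that modifies proteins, especially when warm. If the blank recovers but the fragment stays inactive, it probably hasn't refolded, and I would return to the native prep. Even an apparently disordered fragment may not fully recover if it needs local structure to position two binding motifs, so if yours has two, compare its activity with a native batch before switching for good.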